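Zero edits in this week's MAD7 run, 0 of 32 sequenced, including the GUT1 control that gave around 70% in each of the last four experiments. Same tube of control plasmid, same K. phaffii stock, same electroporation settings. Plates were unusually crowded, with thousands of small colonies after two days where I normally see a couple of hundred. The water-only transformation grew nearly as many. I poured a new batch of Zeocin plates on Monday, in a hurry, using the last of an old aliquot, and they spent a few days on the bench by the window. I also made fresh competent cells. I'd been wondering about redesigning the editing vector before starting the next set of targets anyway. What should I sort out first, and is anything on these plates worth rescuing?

Sort out the Zeocin plates first. Growth on the water control means selection failed, so you probably sequenced untransformed cells. Zeocin is sensitive to light and heat, and the old aliquot, sunny bench and possibly hot agar could all have contributed. Nothing here calls for a vector redesign.

1. Pour new YPD or YPDS plates with fresh Zeocin at your usual concentration, typically 100 µg/mL. Add it once the agar is below about 55 °C, and store the plates in the dark at 4 °C.
2. Streak the new competent cells, the parent stock and a known resistant strain on both old and new plates. If the untransformed cells grow only on the old plates, you have your answer in two or three days. If the competent cells alone also grow on the new ones, suspect contamination or a strain mix-up and remake them.
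3. Repeat the transformation with the GUT1 and water controls, expecting about 70% editing and a blank water plate.

Rescue is worth a cheap try, since your usual couple of hundred transformants may be hidden in the background. Replica plate onto fresh Zeocin, including the water plate, then restreak survivors on selection before genotyping. Any leftover recovery culture can be plated too. They may have lost plasmid without selection, so run the repeat in parallel, and don't sequence anything more from the original plates.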